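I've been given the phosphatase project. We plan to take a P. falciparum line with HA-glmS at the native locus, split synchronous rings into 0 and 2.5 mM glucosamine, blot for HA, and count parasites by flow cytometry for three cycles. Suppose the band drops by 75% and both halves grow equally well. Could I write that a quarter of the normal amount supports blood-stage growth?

The word "normal" bothers me, because both halves carry the edit. Anything that two groups share is invisible when they are compared, including whatever was done in building them. I'd know how far the protein fell without knowing where it fell from.

My 100% would be the untreated tagged culture. If that sits at 2.5 times wild type, a quarter of it is about 63% of wild type. At fourfold, there's no depletion at all. I'd be claiming that parasites tolerate a shortage they never experienced.

So I couldn't write it yet. The cassette alone can change expression, by an unresolved mechanism, and the evidence is too thin to predict my locus. I'll grow the unmodified parent beside independent tagged clones, each with and without glucosamine, in three biological replicates, and probe stage-matched samples with an antibody to the phosphatase itself. Multiplying the untreated tagged-to-parent ratio by the fraction left after treatment gives the residual relative to wild type. Only if that is near 0.25, with growth matching the parent's, does my sentence stand. If it's near one, I'll need stronger depletion or conditional deletion.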